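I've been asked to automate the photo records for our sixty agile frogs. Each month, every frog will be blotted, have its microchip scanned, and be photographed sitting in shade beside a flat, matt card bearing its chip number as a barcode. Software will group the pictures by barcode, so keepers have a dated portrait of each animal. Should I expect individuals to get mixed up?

Software sorting pictures of bumpy, flexible subjects gives me pause. Relief throws shadows that can pass for pattern, and changes in posture hide real marks. When frogs are matched by pigment, that can put the wrong animal first, which is why they are held underwater with their hind legs drawn gently back.

For that to happen, though, the program must take identity from the skin. Mine takes it from a card with no bumps, gloss or joints, and a shadow on a thigh cannot alter a barcode. I expect correct grouping, and I'll scan, photograph and file the sitting frogs as planned.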